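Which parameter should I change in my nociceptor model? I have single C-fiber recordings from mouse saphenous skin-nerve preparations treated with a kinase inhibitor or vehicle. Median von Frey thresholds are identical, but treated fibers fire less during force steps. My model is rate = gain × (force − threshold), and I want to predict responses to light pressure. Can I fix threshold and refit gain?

**Best answer:** Fixing threshold because filament medians match is common, but neighboring filaments differ roughly twofold, so a 50% rise can go unnoticed. Your fit would blame gain and predict firing at forces that evoke none.

Measure threshold with a continuous, feedback-controlled ramp, initially 0 to 100 mN over 10 seconds, identical across groups. Use the force at the first evoked spike. Fix the parameter only if the group difference's confidence interval excludes a meaningful shift. Evidence that ramps are more sensitive is indirect, so try both on the same fibers.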